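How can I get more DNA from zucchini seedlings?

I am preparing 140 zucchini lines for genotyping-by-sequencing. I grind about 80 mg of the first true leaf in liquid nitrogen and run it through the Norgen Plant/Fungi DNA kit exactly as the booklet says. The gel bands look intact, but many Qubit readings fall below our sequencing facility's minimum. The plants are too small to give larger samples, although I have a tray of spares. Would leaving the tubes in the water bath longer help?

Try skipping the bath. With this CTAB-based kit, lysis at 65°C can lower recovery from young eudicot crop leaves, and squash may give roughly three times as much DNA without it. Longer heating aims to release more DNA, but that DNA must also bind to the silica. Heat may dissolve mucilage and polysaccharides that hinder binding, although this explanation is unproven.

Add 500 µL Lysis Buffer L and 1 µL RNase A to your powder and vortex for 20 seconds. **Leave it at about 25°C for ten minutes**, inverting two or three times. Avoid a chilly bench, where CTAB can precipitate. Mix in 100 µL Binding Buffer I, hold on ice for five minutes, spin through the filter column for two minutes at 20,000 × g, and finish normally.

The evidence comes from one laboratory, so check with your spares. Halve about ten frozen powders by mass, heat one half of each, and compare Qubit yields, A260/A230 and gel bands. For grasses or SDS-based kits, keep starting at 65°C.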